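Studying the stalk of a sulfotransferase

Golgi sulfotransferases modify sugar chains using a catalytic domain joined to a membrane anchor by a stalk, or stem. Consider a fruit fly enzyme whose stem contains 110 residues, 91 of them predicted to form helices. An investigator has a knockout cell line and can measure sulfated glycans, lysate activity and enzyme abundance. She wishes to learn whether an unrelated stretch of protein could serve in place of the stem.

A replacement tests sequence fairly only if its length suits the enzyme. Keeping the residue count does not ensure this, since a residue contributes roughly 1.5 Å to a helix and up to about 3.5 Å to a flexible chain. Tethers can be too long as well as too short, and either error makes the native sequence seem more important than it is. Length must therefore be varied.

First, estimate an intermediate size from the predicted structure as (1.5 × helical residues ÷ 3.5) + nonhelical residues. The fly stem gives 39 + 19, or 58.

Second, construct minimal, intermediate and full-count glycine-serine linkers, here 6, 58 and 110 residues. For a mainly helical stem, the favored candidate has 50–60% of the original count.

Third, express these and wild type in knockout cells. Record cellular product and lysate activity per unit of enzyme. The enzyme total must include fragments likely to carry an intact catalytic domain, as they can contribute activity.

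Fourth, locate each protein relative to Golgi and endoplasmic reticulum markers. Poor activity with retention in the reticulum points toward faulty folding or transport, which may depend on length.

Fifth, draw the conclusion from the most successful replacement. One complete rescue demonstrates that activity can do without the native sequence under the conditions used, and failures at other lengths do not undo that finding. Without a rescue, explore sizes near the best and cross-check with single-helix deletions and a soluble form lacking the stem.

Finally, assess stability by cycloheximide chase and assembly by co-immunoprecipitation of copies bearing different tags. Either can suffer while activity remains normal.

The sizing rule has little experimental support and matches only maximum reach. It may not suit disordered stems or those containing folded domains. Overexpression can also flatter a replacement, which repeating the assay at endogenous levels will reveal.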